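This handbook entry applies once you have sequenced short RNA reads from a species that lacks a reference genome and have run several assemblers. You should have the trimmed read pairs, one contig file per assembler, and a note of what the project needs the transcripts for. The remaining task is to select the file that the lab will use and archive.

1. Apply a 200-base minimum to every candidate, so that cutoffs do not drive the comparison.
2. Always run both RSEM-EVAL and TransRate on identical reads, because either alone largely preselects the winner. RSEM-EVAL follows completeness and, despite its size penalty, accepts heavy duplication and misassembly. TransRate prefers clean contigs but accepts fragments.
3. Compare the rankings yourself. They can be nearly opposite, although other labs' experience is mixed.
4. Count complete BUSCOs and proteins almost wholly covered by one contig, because these reveal full-length recovery independently.
5. Compare duplicated BUSCOs and uncovered bases across candidates, because total completeness hides redundancy.
6. Resolve conflicts by purpose. Our untested working rule for annotation and expression is to reject fragmented or incomplete sets, then keep the leanest of the similarly complete. Isoform searches justify more redundancy.
7. Cluster a redundant choice and reassess it. Lower duplication with complete genes retained is acceptable even if RSEM-EVAL worsens.
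8. Examine contigs hitting unrelated proteins, since chimeras survive in lean sets, and log both scores with your reasoning.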